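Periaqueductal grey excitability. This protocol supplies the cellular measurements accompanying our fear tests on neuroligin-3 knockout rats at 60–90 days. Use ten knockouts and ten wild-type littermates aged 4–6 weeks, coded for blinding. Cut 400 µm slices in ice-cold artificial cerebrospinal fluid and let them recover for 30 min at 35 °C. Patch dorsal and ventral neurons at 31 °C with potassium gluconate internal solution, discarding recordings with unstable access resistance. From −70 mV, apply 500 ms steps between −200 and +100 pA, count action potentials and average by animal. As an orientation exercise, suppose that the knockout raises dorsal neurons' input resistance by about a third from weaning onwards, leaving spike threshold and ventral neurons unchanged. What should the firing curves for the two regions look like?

Current-step recording relies on healthy neurons whose input resistance is high enough for the injected current to reach threshold. A ceiling of +100 pA could be inadequate for large, low-resistance cells, which might stay silent in both genotypes. Periaqueductal grey neurons, however, are generally small, with resistances of several hundred megohms. As a rough example, a 500 MΩ cell needs 50 pA to move from −70 mV to a threshold of −45 mV. Resistance would have to be below about 250 MΩ in most cells for the steps to miss firing, which is unlikely here.

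Slicing in ice-cold ordinary cerebrospinal fluid also works best on young tissue, and these 4–6-week animals suit it. The cost is that they are younger than the rats tested for fear, so a transient juvenile difference could be mistaken for an adult one. That would require the effect to fade or reverse by 60–90 days. Under the stated supposition it is present from weaning onwards, so both ages carry it. Maturation may change absolute firing rates without removing the genotype difference.

With the starting voltage and spike threshold fixed, a one-third rise in resistance gives about a third more steady depolarisation per picoampere. The current needed to fire falls to about three quarters of its former value, or roughly 38 pA in the example. The membrane also charges somewhat more slowly, but a time constant of tens of milliseconds matters little during a 500 ms step.

The dorsal knockout curve should therefore lie to the left of and above the wild-type curve, starting at roughly 25% less current and showing more spikes across the rising range. The gap may narrow at the largest steps if firing saturates. The ventral curves should overlap, and neither region should fire during the negative steps, apart from possible rebound spikes afterwards.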